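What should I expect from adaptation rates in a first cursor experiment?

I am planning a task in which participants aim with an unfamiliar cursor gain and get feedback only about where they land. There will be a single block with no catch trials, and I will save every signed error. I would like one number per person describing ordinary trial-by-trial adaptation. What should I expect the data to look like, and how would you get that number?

Estimate the rate from each person's steady-state trials, leaving out the initial transient. Expect a lower rate early in the block than late. People are probably still learning the mapping at first, though they may also change strategy. If you fit everything together, participants who merely start with different errors can appear to adapt differently.

Begin by plotting signed error against trial number. Then take the last 10 trials and compute their robust mean and its 95% confidence interval. Repeat for the last 11, the last 12, and so on until you include trial one. Keep whichever window gives the narrowest interval.

Inside it, fit e[t+1] − e[t] = b0 + b1·e[t], with e as signed error. Robust regression is a workable choice. Your rate is −b1, which is roughly one minus the lag-one autocorrelation. That explains why an opening series of shrinking errors on one side of the target drags it down.

You will lose the early trials. In simulation with a fixed mapping, that sacrifice keeps rates consistent across starting errors. A fixed late block does so too, although it can give wider confidence intervals for the rate. The window's advantage has not been established in people, and you should not assume it if fatigue or drift stops errors settling. A preset cutoff is adequate when learning clearly finishes before it.

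If your conclusion depends on the rate, calculate it from all trials, from the window and from a fixed late block. Should the two late estimates disagree, or errors still drift, try collecting more trials first.

Finally, shuffle each person's late errors many times and refit. Independent noise gives a rate near one, so even a very consistent value need not reflect correction. Report the steady-state rate alongside the shuffled range, and do not claim correction for a value inside it.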